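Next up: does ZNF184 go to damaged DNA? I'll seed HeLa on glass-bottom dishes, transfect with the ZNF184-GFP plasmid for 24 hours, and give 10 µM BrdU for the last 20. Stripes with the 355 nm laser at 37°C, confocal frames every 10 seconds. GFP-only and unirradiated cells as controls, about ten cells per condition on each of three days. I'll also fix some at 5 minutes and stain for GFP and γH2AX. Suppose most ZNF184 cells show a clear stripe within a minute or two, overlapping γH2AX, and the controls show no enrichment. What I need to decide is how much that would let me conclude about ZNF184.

I'll check the timing first. Twenty hours of BrdU is roughly one HeLa cycle, so most cells should be sensitised. A mobile protein diffusing at roughly 1–10 µm²/s covers a few micrometres in seconds, so recruitment over a minute or two is plausible, and 10-second frames resolve it. γH2AX is well developed by five minutes.

Could the tag or overexpression create the stripe? The GFP-only control argues against the tag supplying the affinity. Expression might be roughly tenfold above normal, but excess protein tends to saturate sites and raise the diffuse background, reducing contrast. It could expose weak binding, but I'd mainly suspect that if only the brightest cells responded, whereas here most do.

I also have to remember that 355 nm light with BrdU produces single-strand breaks, double-strand breaks and base damage together, so γH2AX overlap confirms damage without identifying the lesion recognised.

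I could therefore conclude that ZNF184-GFP is rapidly recruited to laser-damaged chromatin through its ZNF184 portion, which is good evidence that ZNF184 goes to damage sites. Endogenous staining would extend that to native levels. Direct DNA binding, double-strand-break specificity and a role in repair would each need their own experiment.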